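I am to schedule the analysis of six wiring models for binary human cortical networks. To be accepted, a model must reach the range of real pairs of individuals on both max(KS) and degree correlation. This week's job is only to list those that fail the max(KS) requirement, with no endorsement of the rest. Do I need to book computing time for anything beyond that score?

This is a decision based on an aggregate, and aggregates can overlook errors in the parts to which they are least sensitive. With max(KS), moving long edges at matched length costs less than moving short ones, probably because fewer triangles break, even though it disturbs hubs more. A good score thus mostly reflects short-range wiring, and some of my six may well score nicely with the wrong hubs.

For that to hurt, though, I would have to treat a pass as success. I am only listing failures. A model outside the required range has missed a necessary condition, and no measurement of its long edges could take it off the list. Nor could one add a model to it. I will book time for the usual max(KS) calculation alone.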